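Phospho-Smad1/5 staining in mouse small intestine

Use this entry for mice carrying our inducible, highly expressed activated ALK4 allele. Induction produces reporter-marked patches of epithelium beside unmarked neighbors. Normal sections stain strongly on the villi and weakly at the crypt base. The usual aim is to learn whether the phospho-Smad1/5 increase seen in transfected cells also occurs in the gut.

1. List what ALK4 shares with BMP receptors, especially ACVR2A and ACVR2B. These remain at native levels, so excess ALK4 may leave too little for BMP signaling.

2. Predict both terms in the sum: staining = remaining BMP signal + direct ALK4 output. Unstimulated cells mainly reveal the second term. In tissue, a fall in the first can outweigh it.

3. Score villi and crypts separately, because bright villi reveal loss and dim crypts reveal gain. Averaging can conceal both.

4. Compare marked patches with their neighbors, whose normal staining rules out a failed stain. Include Bmpr1a-deficient tissue as a reference for loss.

5. If patches are dim, co-express ACVR2A, and also express it alone. Recovery or overshoot supports titration, while the control shows what the partner does unaided. This evidence is indirect, since ACVR2A could also boost ALK4 itself.

6. Examine tissue lacking ALK4 before claiming that it normally restrains BMP signaling. Competition caused by overexpression may never occur at native levels.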